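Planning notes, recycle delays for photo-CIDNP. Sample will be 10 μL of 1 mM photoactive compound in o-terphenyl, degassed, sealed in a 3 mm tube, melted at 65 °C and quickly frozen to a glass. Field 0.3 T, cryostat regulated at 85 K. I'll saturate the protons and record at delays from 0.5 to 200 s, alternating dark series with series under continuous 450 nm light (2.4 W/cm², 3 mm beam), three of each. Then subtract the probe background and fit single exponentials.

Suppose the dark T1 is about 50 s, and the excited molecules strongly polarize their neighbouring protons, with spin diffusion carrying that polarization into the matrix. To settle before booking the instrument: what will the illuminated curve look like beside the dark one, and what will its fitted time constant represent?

In darkness, magnetization recovers only through spin-lattice relaxation. Light adds polarization sources roughly 12 nm apart, a distance spin diffusion covers well within 50 s, so the matrix should build up almost uniformly.

Could laser heating mimic this? The beam carries about 0.17 W, so some warming is likely and could shorten T1. But warming lowers thermal polarization, so it cannot produce a much larger or inverted signal.

The illuminated curve should therefore reach a far larger plateau, possibly negative, and probably sooner than the dark one. Its time constant is an effective buildup time, combining optical pumping, spin diffusion and relaxation at the illuminated temperature. I'll use it to set recycle delays under light.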